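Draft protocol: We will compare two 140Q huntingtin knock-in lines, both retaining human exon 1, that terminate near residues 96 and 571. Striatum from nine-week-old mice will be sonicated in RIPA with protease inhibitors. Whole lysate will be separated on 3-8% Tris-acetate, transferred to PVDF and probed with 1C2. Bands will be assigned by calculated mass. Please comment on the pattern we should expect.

Comments: Loss of soluble protein into aggregates is the familiar hazard in striatum, but at nine weeks these mice are young enough.

The draft predicts both visibility and position from the encoded sequence. Cells may make or leave a shorter product than a gene specifies, however, and an unusual protein may neither bind nor migrate as its sequence suggests. Here the glutamine tract is assumed to guarantee a signal, and the stop codons to set two sizes. Blank lanes could be read as failed expression, and identical bands as a mix-up between lines.

In fact, both alleles can give the same exon 1-sized band, which 1C2 can miss altogether. With suitable detection, expect it near 100 kDa on your Tris-acetate gel, or near 50 kDa on a Tris-glycine gradient. Other groups' results are mixed, so the following changes include a check in your own hands.

1. Run a 4-12% Tris-glycine gel with wild-type, unedited knock-in and repeat-matched exon 1 transgenic lysates beside the samples.
2. Replace PVDF, which can lose the fragment, with nitrocellulose, and include the stacking region in the transfer.
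3. Probe with mEM48 to detect soluble protein and aggregates. Titrate from 1:50, and compare a duplicate blot probed with 1C2.
4. Accept the band only if it aligns with the much stronger transgenic band and is absent from wild type.
5. Distinguish the two truncations by sequencing, since band size cannot.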